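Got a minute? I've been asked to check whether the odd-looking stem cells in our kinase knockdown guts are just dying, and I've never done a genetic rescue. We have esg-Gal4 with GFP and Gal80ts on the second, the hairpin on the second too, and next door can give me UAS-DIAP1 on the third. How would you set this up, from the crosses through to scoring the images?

I'd test whether DIAP1 restores cell shape and number. Use a double balancer to build a hairpin/CyO; UAS-DIAP1/TM6B stock, then cross males to driver virgins at 18°C. Also cross the driver to your background strain, DIAP1 alone, and hairpin plus UAS-lacZ, which controls for Gal4 dilution.

Shift non-balancer females, three to five days old, to 29°C for seven days, or your usual interval. Stain ten to fifteen guts per genotype for Delta, cleaved Dcp-1 and DNA, and image the same posterior region. Blindly score area, circularity, cell density and Dcp-1 positivity per gut, across three independent crosses. DIAP1 itself can enlarge these cells, and larger ones tend to be more convoluted, so if areas differ, also compare shape between similarly sized cells.

Restored shape and number support apoptosis. If Dcp-1 disappears but the cells stay as odd as with the hairpin, and odder than with DIAP1 alone, apoptosis probably isn't the explanation. If Dcp-1 persists, try UAS-p35.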